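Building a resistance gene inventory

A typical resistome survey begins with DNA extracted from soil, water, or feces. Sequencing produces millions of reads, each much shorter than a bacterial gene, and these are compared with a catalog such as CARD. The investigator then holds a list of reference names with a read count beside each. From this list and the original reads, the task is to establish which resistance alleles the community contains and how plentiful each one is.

Separate catalog names do not always represent separate genes. CARD v3.1.4 includes OXA-33 and OXA-140, both of which are exact portions of the longer OXA-4. Taking one top hit per read can therefore exaggerate diversity and leave even the leading label with only part of the gene's abundance.

The essential remedy is to examine the references themselves. Align those receiving hits with the rest of their family, and merge each fully contained entry into its complete allele. That allele becomes the candidate even if it ranked poorly. Here it is OXA-4, although OXA-1 is the family's best-known member. When several alleles contain an entry, all remain candidates, and variants with independently supported differences remain separate.

Next, search with ties retained to measure ambiguity. Assemble each sample, require a complete gene that distinguishes the allele, and map reads back to check coverage and diagnostic bases. Counting each read once, express abundance as (gene reads / gene length) / (16S reads / 16S length).

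Publish the family, allele, and merged labels, marking unassembled assignments as provisional. Other releases need their own inspection.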